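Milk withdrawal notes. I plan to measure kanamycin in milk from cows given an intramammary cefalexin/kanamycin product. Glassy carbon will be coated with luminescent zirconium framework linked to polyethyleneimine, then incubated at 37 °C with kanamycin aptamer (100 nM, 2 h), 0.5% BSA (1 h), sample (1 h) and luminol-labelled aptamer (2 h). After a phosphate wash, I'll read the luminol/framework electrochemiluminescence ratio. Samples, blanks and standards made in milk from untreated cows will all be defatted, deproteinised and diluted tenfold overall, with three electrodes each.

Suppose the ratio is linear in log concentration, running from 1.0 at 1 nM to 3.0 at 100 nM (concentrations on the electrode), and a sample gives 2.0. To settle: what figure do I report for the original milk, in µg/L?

Your ratio of 2.0 lies halfway between 1.0 and 3.0, so on a logarithmic scale it corresponds to 10 nM on the electrode. Before converting that, it is worth checking what the treated cows' milk contains that your standards lack.

The obvious difference is cefalexin. Its effect would not cancel against untreated milk, and it could in principle occupy the aptamer or adsorb to the coating. However, it is a beta-lactam with little resemblance to a polycationic aminosugar, and to mimic kanamycin it would have to retain the labelled aptamer through the wash. Masking would require it to compete for binding or appreciably alter the film. The product supplies the two drugs in broadly comparable amounts, so even allowing for different clearance, the large excess needed for such weak interactions is unlikely. Nanomolar cefalexin should also do little to a blocked, amine-rich coating that is washed before reading.

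The other difference is that treated cows may have mastitic milk, with more protein, salt and cells, which could change kanamycin recovery. Defatting, deproteinising and diluting tenfold should remove much of that difference, and a large effect is unlikely in normal-looking milk during withdrawal. Ordinary preparation losses should cancel because the standards are made in milk and processed alike. The dilution still needs correcting, though, because your calibration axis gives concentrations on the electrode.

The original milk therefore contains 10 nM × 10 = 100 nM. At 484.5 g/mol for kanamycin A, that is 48.45 µg/L, so report about 48 µg/L, expressed as kanamycin free base.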